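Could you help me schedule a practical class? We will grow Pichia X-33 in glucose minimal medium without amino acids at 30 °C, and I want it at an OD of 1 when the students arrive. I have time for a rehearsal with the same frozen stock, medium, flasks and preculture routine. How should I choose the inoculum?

You are relying on an established stock, and such stocks can have quirks that mislead when attributed to something else. Yeast histone library strains, for instance, can apparently turn diploid, giving dead spores that look like a genetic interaction.

X-33 does have a weak His4 (C557G), plus over 70 other mutations from GS115. Measuring its maximum rate would require histidine in both cultures, and a wild-type reference would require Y-11430. But you only need its actual pace in your medium, and any slowing will affect rehearsal and class alike.

Keep your recipe. In the rehearsal, measure the lag and the exponential slope, µ, of ln(OD) against time. Then inoculate at an OD of exp(−µt), where t is the time until class minus the lag.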